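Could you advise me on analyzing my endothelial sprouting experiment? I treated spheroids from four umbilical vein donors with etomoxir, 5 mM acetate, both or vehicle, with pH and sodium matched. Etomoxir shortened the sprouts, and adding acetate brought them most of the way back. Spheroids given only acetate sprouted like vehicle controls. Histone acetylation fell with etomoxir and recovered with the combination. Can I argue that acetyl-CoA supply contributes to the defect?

Yes, and the standard rescue analysis will do. These experiments become misleading when the supplement produces the defect by itself. That can happen in airway cultures, where pH-adjusted acetate or citrate at 5 mM can halt differentiation, possibly by feedback on fatty acid oxidation, and conceal a rescue. Your acetate-only spheroids sprouted normally, so that concern does not apply. The histone result also indicates that acetate reached the nuclear and cytosolic pool.

For each donor, average log sprout length within each condition. Calculate the fraction recovered as (combination − etomoxir)/(vehicle − etomoxir). Since acetate alone matches vehicle, a complete bypass should score about one, and you can read your estimate at face value. Report its uncertainty with donors as the replicates, and plot all four groups beside the acetylation data.

Keep your present dose and write that the result supports a contribution from reduced acetyl-CoA supply. Responses to acetate differ among labs and cell types, so recheck the acetate-only group if you change cells or medium.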